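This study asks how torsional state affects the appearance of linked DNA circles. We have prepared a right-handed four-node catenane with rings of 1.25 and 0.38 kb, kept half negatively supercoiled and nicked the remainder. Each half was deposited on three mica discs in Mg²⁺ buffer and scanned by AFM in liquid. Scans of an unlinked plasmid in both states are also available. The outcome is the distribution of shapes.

We will first count self-crossings on the unlinked plasmid. If deposition has removed most expected plectonemes, supercoiling cannot be relied on to compact the molecules, and our hypothesis will be that nicked catenanes cluster more. The proposed reason is that right-handed linking promotes a positive loop, which nicked rings can adopt and negatively supercoiled rings resist.

For each disc, we will divide clustered catenanes by all catenanes, including untraceable ones, and compare treatments. Open shapes will not be scored as relaxed. Because support comes from a single geometry, the comparison will be two-sided.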